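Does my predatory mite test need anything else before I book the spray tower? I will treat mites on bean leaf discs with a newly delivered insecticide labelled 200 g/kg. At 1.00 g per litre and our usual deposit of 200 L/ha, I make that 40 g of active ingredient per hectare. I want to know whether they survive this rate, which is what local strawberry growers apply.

Yes, have the insecticide's content measured first, using validated chromatography on three portions against a certified standard. Even new stock can miss its label by tens of percent either way, though evidence on how often is sparse. If yours were a quarter short, you could declare 40 g/ha harmless after applying only 30.

For your settings, weigh 200 ÷ measured content (g/kg) grams per litre. Analyse the stirred spray as loaded, and weigh deposits before, during and after spraying. Judge survival against measured concentration (g/L) × measured deposit (L/ha), making sure it reaches 40 g/ha.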